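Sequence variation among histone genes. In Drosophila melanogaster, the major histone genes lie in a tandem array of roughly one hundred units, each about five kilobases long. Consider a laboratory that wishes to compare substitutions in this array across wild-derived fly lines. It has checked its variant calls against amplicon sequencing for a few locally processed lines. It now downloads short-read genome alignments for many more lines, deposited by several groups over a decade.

Most investigators would cut the histone region out of each download and realign those reads to one unit, expecting the common realignment to make the samples comparable. It does not. Each depositor's genome alignment has already determined which reads belong to the array. Reads sent to related sequences or unplaced contigs never reach the second alignment, while foreign reads that were admitted can appear as variants. Even programs intended to be equivalent cannot be assumed to make the same assignments.

The first and most consequential step is therefore to standardize the genome alignment. Unless a file's header confirms the laboratory's validated pipeline, retrieve the raw reads, or group the entire file by read name and convert it to paired FASTQ. Remap all reads to the whole genome with the validated aligner, version, options, and reference. A source may be exempted only if a subset of its lines, processed both ways, gives matching calls.

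Second, extract reads within the strict limits of the array. Retain multimapping reads, because most genuine repeat reads fit several copies. Generous margins risk admitting similar sequence from outside the repeat.

Third, align the reference copies with one another and flag the positions where they differ as possible artifacts. A divergent reference unit can attract foreign reads in individuals that lack it, so the best extraction region may vary among lines. Any marker used to choose regions needs its own validation.

Fourth, realign the extracted reads to one unit and call variants at low fractions, down to about 1%.

Finally, compare a subset with repeat-specific amplicon sequencing, separately for each data source and any repeat subtype. Calculate F1 = 2TP/(2TP + FP + FN), where TP denotes confirmed calls, FP unconfirmed calls, and FN missed variants. This check is essential because the supporting evidence is small and concerns the human KIV-2 repeat, whose accuracy cannot be assumed for flies. The procedure does not locate a variant to a particular copy.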